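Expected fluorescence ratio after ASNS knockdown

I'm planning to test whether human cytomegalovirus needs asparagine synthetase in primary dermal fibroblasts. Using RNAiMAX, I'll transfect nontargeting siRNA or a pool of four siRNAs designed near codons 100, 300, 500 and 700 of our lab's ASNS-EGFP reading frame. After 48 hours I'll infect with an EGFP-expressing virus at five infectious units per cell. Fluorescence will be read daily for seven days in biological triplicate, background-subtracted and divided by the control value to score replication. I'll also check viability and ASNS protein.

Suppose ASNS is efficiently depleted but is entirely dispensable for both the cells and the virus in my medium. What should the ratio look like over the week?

A dispensable host gene would normally give a ratio near 1, provided the siRNAs leave the reporter alone. Human ASNS, however, is only about 561 amino acids long. In an ASNS-EGFP reading frame, codons 100, 300 and 500 lie in ASNS, but codon 700 lies roughly 130 to 140 codons into EGFP, depending on the linker. The fourth siRNA therefore targets EGFP and will also silence the viral reporter, assuming the usual shared coding sequence.

That siRNA will already be loaded when the virus arrives, and silencing can last a week or more in slowly dividing fibroblasts. Viability will look normal and the blot will confirm ASNS depletion, so neither check will expose the problem. Drop or replace the fourth siRNA, and confirm any effect by titrating infectious virus.

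With the present pool, expect a ratio well below 1 from the time fluorescence becomes measurable, possibly recovering partly late in the week, even though the virus replicates normally.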